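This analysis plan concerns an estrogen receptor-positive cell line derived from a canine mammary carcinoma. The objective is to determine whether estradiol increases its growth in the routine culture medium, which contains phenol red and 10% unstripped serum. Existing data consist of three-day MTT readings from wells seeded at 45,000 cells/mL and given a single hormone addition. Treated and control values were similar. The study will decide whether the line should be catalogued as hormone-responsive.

The existing readings will not determine the classification. Human breast cancer cells can mask their estradiol response by conditioning the medium, even when background estrogen is far from saturating. That evidence comes from one laboratory and has not been established for canine cells, so we will test it directly.

The primary condition will use 10,000 cells/mL. After overnight attachment, and every 24 hours thereafter, all medium will be withdrawn and replaced with fresh medium containing 1 nM estradiol or matched vehicle. Repeated spiking, higher doses and larger volumes will not be used as substitutes, since none removes secreted material. Comparison conditions will include unchanged medium and the original density under both schedules.

On days two and three, we will calculate (treated − blank)/(vehicle − blank) using each condition's own control, with independent experiments as replicates. Microscopy will check for confluence and aspiration losses.

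The line will be called responsive if the primary day-three ratio has a confidence interval above one and cell counts agree. Otherwise, we will report that no response was detected under these conditions.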